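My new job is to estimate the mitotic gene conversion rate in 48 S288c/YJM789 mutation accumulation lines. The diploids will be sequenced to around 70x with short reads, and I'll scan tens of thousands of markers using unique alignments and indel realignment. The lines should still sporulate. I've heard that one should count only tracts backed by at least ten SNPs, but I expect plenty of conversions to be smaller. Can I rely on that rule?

Without it, I'd be counting calls that sometimes don't reproduce. In this very hybrid, tracts under ten SNPs, and two- or three-SNP tracts in particular, can disagree at some markers with the line's spores, despite depth and mapping like mine. From ten upward they hold.

So I can reasonably trust what the rule keeps, though some other filter might serve equally well or better. What it rejects isn't necessarily false, and I will lose any real conversion covering nine markers or fewer. My caller could also shift the boundary.

I'll compute events / (lines × divisions per line) at thresholds of two and ten. To calibrate my pipeline, I'll choose about ten short tracts and a few long ones, favouring any that sway the conclusions, and sequence a complete tetrad from each line involved. True loss of heterozygosity will segregate 4:0. Short tracts that pass get counted, but I'd want many more checked before moving the threshold.

My headline rate and tract lengths will use ten, stated explicitly, with confirmed short tracts added and the rest in a candidate list.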